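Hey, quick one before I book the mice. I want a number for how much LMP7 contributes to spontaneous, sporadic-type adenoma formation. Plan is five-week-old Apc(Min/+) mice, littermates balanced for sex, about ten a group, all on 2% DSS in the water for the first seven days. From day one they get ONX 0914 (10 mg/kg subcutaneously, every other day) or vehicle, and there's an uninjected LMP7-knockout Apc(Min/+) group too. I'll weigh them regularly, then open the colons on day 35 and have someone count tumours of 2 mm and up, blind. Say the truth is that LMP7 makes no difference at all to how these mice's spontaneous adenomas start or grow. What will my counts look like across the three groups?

I start with what tumour counting in Min mice was built on: untreated animals whose adenomas arise after spontaneous loss of the remaining Apc allele, mostly in the small intestine. Reading a count as an effect on that process relies on nothing else driving tumour formation differently between groups. Do these colons meet that condition? An untreated Min mouse this young would have very few colonic tumours of 2 mm or more. A week of DSS multiplies that number through injury, inflammation and repair, so most of what I'd be counting is colitis-promoted.

Then I ask whether LMP7 affects the colitis, and it does. The immunoproteasome supports inflammatory cytokine production and Th17 responses, and both LMP7 deletion and ONX 0914 lessen DSS colitis. Dosing begins with the DSS, and the knockouts lack LMP7 throughout, so both groups should receive a weaker tumour-promoting stimulus. Could that be too small to matter? I doubt it, since inflammation accounts for most of the yield. Agreement between drug and knockout would look reassuring, but both share this route.

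I also wonder about the missing injections in the knockouts and the drug's inhibition of LMP2. These could separate the two groups somewhat, but are unlikely to erase their difference from vehicle.

So even with no role for LMP7 in spontaneous adenomas, I expect the most tumours with vehicle and clearly fewer in both the ONX 0914 and knockout groups, probably with less weight loss around the first two weeks. As a rough guess, that might be ten or so per colon against half that or fewer. The reduction would measure LMP7's contribution to colitis-driven promotion. For the number you want, I'd drop DSS, compare knockout with LMP7-sufficient Min littermates and drug with vehicle, and count and size adenomas throughout the small intestine and colon at roughly 14 to 16 weeks of age.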